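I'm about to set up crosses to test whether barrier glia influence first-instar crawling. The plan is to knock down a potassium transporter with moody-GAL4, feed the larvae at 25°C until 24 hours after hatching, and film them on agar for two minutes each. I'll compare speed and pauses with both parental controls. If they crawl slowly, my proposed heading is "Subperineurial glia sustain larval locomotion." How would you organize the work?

That heading could credit the barrier with something neuropil glia do. In hemispheres of larvae like yours, moody-GAL4 lights up most subperineurial glia and nearly half of the neuropil glia, which means some 15 unintended cells among roughly 100 glia. My bet is that your RNAi gets into both groups, and a crawling video cannot tell you which one matters.

Set up one more cross, to UAS-histone-RFP, on the same food and schedule. Stain for Repo and go through about ten hemispheres, deciding what each glial nucleus is from its position and morphology before you look at RFP. Record the labeled fraction of every subtype and the subperineurial fraction of all labeled cells. Since crawling also depends on the ventral nerve cord, count that separately, as the hemisphere figures may not hold there.

To separate the candidates, my first try would be a GAL80 line that you've confirmed protects neuropil glia. Slow crawling that survives this change would support your barrier idea. For now, draft the heading around "moody-GAL4-expressing cells" and name the populations you find beneath it.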